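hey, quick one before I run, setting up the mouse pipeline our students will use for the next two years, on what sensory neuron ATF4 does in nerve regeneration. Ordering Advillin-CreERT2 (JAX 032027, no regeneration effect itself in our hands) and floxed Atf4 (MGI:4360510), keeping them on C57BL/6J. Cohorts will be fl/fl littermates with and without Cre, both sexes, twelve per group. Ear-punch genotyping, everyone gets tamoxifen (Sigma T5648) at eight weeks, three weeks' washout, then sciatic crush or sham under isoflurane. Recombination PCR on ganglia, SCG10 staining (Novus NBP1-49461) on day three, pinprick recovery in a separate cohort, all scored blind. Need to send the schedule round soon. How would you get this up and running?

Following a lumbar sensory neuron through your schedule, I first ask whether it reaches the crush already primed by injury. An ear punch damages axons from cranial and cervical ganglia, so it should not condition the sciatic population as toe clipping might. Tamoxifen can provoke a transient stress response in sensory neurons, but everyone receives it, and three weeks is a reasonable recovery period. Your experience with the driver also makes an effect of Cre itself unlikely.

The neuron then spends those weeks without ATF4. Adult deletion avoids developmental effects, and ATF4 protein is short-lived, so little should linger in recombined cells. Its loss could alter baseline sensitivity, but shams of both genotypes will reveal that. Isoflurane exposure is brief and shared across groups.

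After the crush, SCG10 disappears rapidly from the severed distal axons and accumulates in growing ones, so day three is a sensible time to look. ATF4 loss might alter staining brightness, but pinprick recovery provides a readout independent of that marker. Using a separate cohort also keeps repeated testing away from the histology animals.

That covers the neuron with Cre, but what am I assuming about the one in its control littermate? It has to induce ATF4 normally after the crush, despite carrying inserted sequence in both copies of the gene. An insertion can disturb transcription or splicing, and neither genotyping nor recombination PCR would reveal that. With no wild types for comparison, two deficient groups would simply regenerate alike, and the students would decide that ATF4 does not matter.

On general grounds I would consider this unlikely, since most floxed alleles behave well. What changes the decision cannot be worked out from the design and was found experimentally in this particular line. In MGI:4360510, the cassette damages the splice donor after exon 1, and homozygotes fail to induce ATF4 in injured sensory ganglia with or without Cre. They also tend to be small, with small eyes and poor survival, like germline knockouts. This rests on a single colony, but I would not stake two years on yours being different.

Please replace it with another validated conditional Atf4 allele before circulating dates. Make the first milestone an ATF4 blot of injured ganglia from Cre-negative homozygotes and wild-type littermates, and start your cohorts once the two match.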